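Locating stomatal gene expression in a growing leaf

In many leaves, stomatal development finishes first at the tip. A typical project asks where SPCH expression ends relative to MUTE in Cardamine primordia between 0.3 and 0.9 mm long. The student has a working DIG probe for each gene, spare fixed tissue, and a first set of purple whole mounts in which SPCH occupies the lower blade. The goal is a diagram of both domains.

Detect the probes by tyramide-amplified fluorescence before drawing any boundary, even if each gene has its own specimens. Purple precipitate shows broad patterns well, but lone SPCH cells farther up may leave no visible mark. A diagram based on it can show too short a domain and too little overlap.

Take freshly hybridized tissue through its stringency washes, peroxide quenching and blocking. Incubate with mouse anti-DIG, wash, incubate with goat anti-mouse peroxidase, and wash again. Develop in Alexa Fluor 488 tyramide, adjusting the kit's conditions until sense probes give nothing. Soak for two days in 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, w/v), then mount in ClearSee.

On the confocal microscope, scan the channels sequentially along the entire primordium. Accept clusters of dots enclosed by a cell wall, and confirm in orthogonal views that they are epidermal. Build the diagram from these cells' fractional distances from the base.

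The two detection methods can agree, and how often they differ is poorly known. Compare them on primordia of matching size.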